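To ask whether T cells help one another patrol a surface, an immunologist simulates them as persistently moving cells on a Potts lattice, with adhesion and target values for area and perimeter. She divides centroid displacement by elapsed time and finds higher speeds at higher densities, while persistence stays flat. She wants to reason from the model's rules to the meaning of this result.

A pixel copy succeeds with probability min(1, exp(−ΔH/T)), where ΔH is its energy cost and T sets the noise. Splitting a cell costs finite energy, which propulsion can offset. Cells can therefore cross each other in fragments, and their centroids register this as rapid travel. Crowding multiplies such encounters, so speed can rise without persistence.

Hence, set the probability of splitting to zero. Count each cell's connected components, impose a connectivity constraint, and rerun every density with all else fixed. If the increase disappears or reverses as cells become whole, treat it as an artefact.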